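A hasty reader of stained cells from inflamed mouse skin would count too many macrophages. Cells bearing the neutrophil marker Ly6G can also display standard macrophage markers there, although they probably have a different origin. Unless Ly6G is included, they join the macrophage tally, and their activities are attributed to macrophages.

More generally, a label that separates things cleanly against one background may lump them together against another.

**Exercise**

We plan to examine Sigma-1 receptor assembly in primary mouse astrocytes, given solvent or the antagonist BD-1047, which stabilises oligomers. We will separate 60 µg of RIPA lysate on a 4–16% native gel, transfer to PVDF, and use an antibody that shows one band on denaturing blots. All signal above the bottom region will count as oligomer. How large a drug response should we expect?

**Solution**

Identity here rests on a single label taken into new surroundings, where it may have unexamined partners. The antibody corresponds to the macrophage markers, the native lysate to inflamed skin, and any unrelated band to the Ly6G cells.

The analogy cannot say where such a band would run. It is a particular fact that heavily loaded native blots of cell-line lysate can show a strong top band, of unknown source, that survives knockout of this receptor. In astrocytes this is only a suspicion. If it holds, expect an inflated baseline and a muted response: background equal to the specific signal turns an eightfold rise, from 10% to 80%, into one from 55% to 90%.

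Provisionally label the top region non-specific. Run wild-type and knockout astrocytes together at 25 and 60 µg, where this background should weaken with less lysate but persist without the receptor. Keep only regions that the knockout removes. Check that 2 µM BD-1047 for three hours shifts signal from the lower region (P) to the middle (O), and if the controls agree, report O/(O+P).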